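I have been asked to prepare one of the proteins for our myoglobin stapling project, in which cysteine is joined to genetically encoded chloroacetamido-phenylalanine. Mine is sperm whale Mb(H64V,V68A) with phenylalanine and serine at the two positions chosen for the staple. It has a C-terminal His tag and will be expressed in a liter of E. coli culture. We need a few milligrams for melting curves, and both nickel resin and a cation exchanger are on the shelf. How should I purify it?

Stapled myoglobins can form dimers and oligomers when His-tagged and nickel-purified, which can make a good site look bad. Chains with an unreacted electrophile and a free cysteine can link to each other, although why the tagged route gives more oligomers is unknown. For a stapled construct, I would start without a tag and use ion exchange.

My protein has phenylalanine and serine at those positions, however. It is an ordinary mutant with no electrophile, so that linkage cannot form and recloning would gain me nothing. The usual procedure will do.

1. I will resuspend the cells in cold 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole, pH 8.0, and sonicate them on ice.
2. I will spin the lysate at about 20,000 × g for 30 minutes at 4 °C and keep the supernatant, saving a little for a gel.
3. I will equilibrate about 2 mL of nickel resin in the same buffer and load the supernatant slowly. The heme color should collect on the resin.
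4. I will wash with 10 to 20 column volumes of buffer containing 20 mM imidazole to remove weakly bound host proteins.
5. I will elute with buffer containing 250 mM imidazole and pool the colored fractions.
6. I will concentrate the pool with a 10 kDa filter and exchange it into 50 mM potassium phosphate, pH 7.0. The exchange must be thorough because imidazole can bind the heme iron.
7. I will check purity by SDS-PAGE, looking for a band near 18 kDa, and record an absorbance spectrum for concentration and heme content.

There is no staple to close or verify, so I need no overnight incubation or cysteine labeling. I will keep the tag, purify on nickel and go on to the melting curves.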